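A treatment that is necessary in moderation can reduce the final yield when intensified. To study DNA repair in frog egg extract, researchers nick DNA with Cas9. Several neighbouring target sites give more breakage than one, but can prevent repair from finishing, probably because bound enzyme obstructs it.

Bacterial extracts for protein synthesis offer a second example. The cells must be burst by sonication, yet twice the optimal energy leaves a poorer extract, possibly through released debris. In each case, maximising the early step costs something later.

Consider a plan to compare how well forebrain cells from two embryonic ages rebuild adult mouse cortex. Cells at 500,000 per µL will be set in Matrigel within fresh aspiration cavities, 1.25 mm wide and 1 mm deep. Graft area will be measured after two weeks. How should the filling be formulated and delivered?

The early step that one is tempted to maximise is now gelation. Matrigel concentration takes the place of site number or sonication energy, and graft growth is the later outcome at risk. Mixes of 1:2 or 1:3 with medium can give variable, gapped grafts, perhaps by restraining cells, and so blur a real difference between ages.

The working point has to be found empirically. One part Matrigel to four parts medium can set and fill well, although its roughly 2 mg/mL is under the usual firm-gel minimum. Make cold carrier from 10 µL Matrigel and 40 µL medium. After bleeding stops, deliver π × 0.625² × 1 = 1.23 µL of suspension, add about 0.5 µL as tissue absorbs fluid, and wait 10–30 minutes before sealing. Because agreement between laboratories is incomplete, first pilot 1:3, 1:4 and 1:5, then use the most consistent filler for both ages.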